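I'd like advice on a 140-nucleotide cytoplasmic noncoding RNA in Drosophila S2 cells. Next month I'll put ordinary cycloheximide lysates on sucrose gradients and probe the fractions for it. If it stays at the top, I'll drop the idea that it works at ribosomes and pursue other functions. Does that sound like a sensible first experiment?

Don't drop the idea on that result. In human cultures, a ribosome-associated small RNA can stay light in native gradients, which makes this worth checking in fly cells.

If yours stays up, compare cells fixed in 0, 0.5, 1 and 2% formaldehyde, including that unusually strong last dose. Judge by retention with subunits and polysomes, allowing fatter peaks. Should your RNA move while an unrelated small RNA of like abundance doesn't, use the mildest treatment giving close to peak retention and good lysis. Then test the association by pull-down without fixative.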